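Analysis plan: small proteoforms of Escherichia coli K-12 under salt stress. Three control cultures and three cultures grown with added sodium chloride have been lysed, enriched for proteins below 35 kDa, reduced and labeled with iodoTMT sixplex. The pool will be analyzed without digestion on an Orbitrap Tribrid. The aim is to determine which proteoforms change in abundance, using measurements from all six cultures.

The acquisition will be judged by the number of cysteine-containing proteoforms with six reporters. Accurate ratios alone will not establish success, because energies that sequence whole proteins often leave reporters unreleased. With a single stepped HCD scan (30/40/50%), about three quarters of cysteine-containing identifications could lack at least one channel. We will therefore take sequence evidence from a 25% CID scan and abundances from an 80% HCD scan of the same precursor. We anticipate fewer identifications, roughly twice as many quantified proteoforms, and completeness of only about 60%, which a preliminary injection will check.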